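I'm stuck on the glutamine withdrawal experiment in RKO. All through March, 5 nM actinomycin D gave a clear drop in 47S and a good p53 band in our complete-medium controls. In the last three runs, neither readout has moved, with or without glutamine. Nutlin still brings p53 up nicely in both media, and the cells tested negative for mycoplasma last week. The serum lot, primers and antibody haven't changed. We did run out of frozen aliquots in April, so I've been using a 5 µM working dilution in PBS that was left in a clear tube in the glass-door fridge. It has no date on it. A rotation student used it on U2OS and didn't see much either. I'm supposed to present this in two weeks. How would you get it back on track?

Replace the actinomycin D, which has very probably lost activity. It is light sensitive and sticks to plastic in dilute aqueous solution. Losing the 47S response while nutlin still works fits that, as does the U2OS result.

1. Order fresh drug today, and borrow a proven aliquot meanwhile if you can. Make a 1 mM stock in DMSO and freeze dated, single-use aliquots in the dark at −20 °C. Dilute just before use.

2. Test vehicle, old drug and new drug at 5 nM in complete medium, using your March timing. The 47S qPCR can answer this within a day or two. If only the new drug works, discard the old tube as cytotoxic waste.

3. Expand cells now so you can stagger three glutamine experiments over the following week. Include vehicle in both media, since withdrawal alone can lower 47S.

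4. If fresh drug also fails, try 5, 10 and 20 nM on an early-passage thaw, with 1 µM BMH-21 as an independent control.

For the talk, use the March data and the new repeats. Exclude the last three runs from the drug comparison because their positive control failed.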